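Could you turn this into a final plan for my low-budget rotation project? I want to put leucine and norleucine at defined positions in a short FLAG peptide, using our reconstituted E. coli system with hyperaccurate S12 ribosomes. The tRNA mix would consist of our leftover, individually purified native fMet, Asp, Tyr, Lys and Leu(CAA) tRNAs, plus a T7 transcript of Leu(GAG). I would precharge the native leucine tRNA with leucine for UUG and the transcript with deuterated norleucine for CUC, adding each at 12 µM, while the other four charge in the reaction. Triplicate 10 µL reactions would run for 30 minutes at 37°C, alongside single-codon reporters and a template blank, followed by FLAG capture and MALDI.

Your six tRNAs cover everything the peptide needs, since FLAG contains only Asp, Tyr and Lys. The precharged ones deliver a residue only once, but 12 µM in 10 µL is 120 pmol of each. Even if only half is charged and nine tenths of that is lost to hydrolysis or left unused, you could make about 6 pmol of a peptide with one site per codon. MALDI usually needs well under a picomole, so there is room for capture losses and for slow decoding of an unmodified transcript by hyperaccurate ribosomes. I would be less confident with several consecutive CUC codons.

Cross-reading is unlikely because UUG and CUC differ at both the first and third positions. Your single-codon reporters also test each assignment separately, which the mass of a mixed peptide cannot do. Norleucine released by hydrolysis can be used by MetRS, but a few micromolar should compete poorly with the usual hundred or more micromolar methionine. Deuteration separates the otherwise identical leucine and norleucine masses, although a shift of only two or three daltons would mean reading overlapping isotope envelopes.

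The remaining risk is recharging. LeuRS recognises the unmodified transcript, so with free leucine present it could reload spent Leu(GAG) many times in 30 minutes and put leucine at CUC. Your description implies that only the other four tRNAs can charge in the reaction, which closes that route.

Run it as designed, with Met, Asp, Tyr and Lys, their four synthetases and your usual formylation components, keeping LeuRS and free leucine out of the mix. Add each precharged tRNA at 12 µM, incubate the triplicate 10 µL reactions for 30 minutes at 37°C beside the reporters and blank, and proceed to FLAG capture and MALDI.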